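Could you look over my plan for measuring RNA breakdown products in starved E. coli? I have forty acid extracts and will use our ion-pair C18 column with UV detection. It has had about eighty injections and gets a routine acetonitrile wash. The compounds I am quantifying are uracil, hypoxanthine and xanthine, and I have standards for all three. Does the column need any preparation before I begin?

Equilibrate the column as usual, run the extracts and keep your acetonitrile wash. Eighty injections would concern me if you were measuring ppGpp, whose peak can split well before a column wears out, probably because its phosphates bind accumulated divalent metals. That is what calls for regular EDTA washing. Your three analytes are free bases and carry no phosphate, so that mechanism does not apply.

Make a calibration curve for each base, confirm peak identities in a spiked extract, and repeat a mixed standard through the batch to follow ordinary drift.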